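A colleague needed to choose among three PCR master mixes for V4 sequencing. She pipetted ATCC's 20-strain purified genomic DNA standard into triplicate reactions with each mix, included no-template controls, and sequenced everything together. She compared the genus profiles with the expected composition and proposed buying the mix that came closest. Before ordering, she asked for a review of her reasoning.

Ranking on one mock can mislead when that mock consists of whole cells. A cell preparation may yield distorted proportions for reasons peculiar to the product, as with excess *Bacillus* from ATCC's whole-cell mix, and extraction kits therefore need comparing on cells from two suppliers. Her reactions, however, began with purified DNA. She extracted no cells, and every master mix received the same template. Her direct comparison is appropriate, and the review can follow the ordinary steps.

First, confirm the expected profile. Multiply each strain's genome fraction by its 16S copy number and divide by the total of those products. If the certificate gives DNA mass fractions, divide them by genome size beforehand.

Second, process all libraries with identical settings and sum the counts by genus. One strain can carry several different 16S copies, so counting exact variants can exaggerate richness.

Third, look into any absent genus. Standard V4 primers amplify *Cutibacterium* poorly, so its scarcity with all three mixes would say little about the enzymes. Check also for reads classified only to family.

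Fourth, divide each observed share by its expected share. Agreement within about 1.5-fold is a rough guide for DNA. Calculate Bray-Curtis dissimilarity for each replicate as well, which for proportions is half the sum of the absolute differences between observed and expected shares.

Fifth, inspect the no-template controls for contamination, and compare the gaps between mixes with the scatter among replicates.

Finally, choose the mix with the lowest dissimilarity and acceptable controls. If the leaders are separated by no more than replicate scatter, let price and convenience decide.

Provided these routine checks hold, she can place the order. Her conclusion concerns amplification, and adding whole-cell mocks would only bring extraction variability into a question that does not involve it.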